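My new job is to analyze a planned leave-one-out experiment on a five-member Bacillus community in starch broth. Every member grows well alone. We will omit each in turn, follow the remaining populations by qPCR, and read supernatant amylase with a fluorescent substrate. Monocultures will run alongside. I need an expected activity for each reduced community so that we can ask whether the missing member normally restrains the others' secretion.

A hasty analysis could report a change in secretion where only numbers had changed. Suppose one member triples when its competitor is removed. If I multiply its monoculture activity per cell by its new abundance, I expect triple the amylase from it, and any shortfall looks like suppression by the remaining partners. Yet amylase activity in these bacteria usually flattens as counts rise. Weighting by counts gives several times the error of an unweighted sum, and I shouldn't assume that qPCR will cure that.

So for each reduced community I should just add the four monoculture rates. That baseline suits Bacillus members that grow unaided.

If we want the effect of population shifts, I need activity across densities for each member, fitted to V(n) = un/(K + n), with density n, plateau u and half-saturation density K. The change in the summed curves from monoculture to community densities gives that effect. Observed minus predicted activity gets its own column, as a lead on secretion to follow up.

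I'll build the analysis around the five unweighted sums.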